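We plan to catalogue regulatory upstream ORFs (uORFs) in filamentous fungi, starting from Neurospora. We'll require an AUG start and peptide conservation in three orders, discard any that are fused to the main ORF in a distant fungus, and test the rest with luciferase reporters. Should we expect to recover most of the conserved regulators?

One of your criteria lets a single exception eliminate a candidate untested. Rules that strict undercount whichever real cases depart from the standard picture. Fly mutant screens based on PCR band size, for instance, can miss a line lacking detectable protein, possibly because its lesion is tiny and remote.

You would miss regulators whose genes sometimes make fused transcripts, so I suspect an undercount, though I can't give its size in fungi.

In plants, authentic regulatory uORFs can be fused in roughly one homologous transcript in four, across distant groups, and a cutoff of 0.3 preserves the known families. Score established fungal regulators, such as the arg-2 uORF, on at least ten transcripts each. Put your cutoff above their fused fractions, and assay candidates just under it as open cases.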